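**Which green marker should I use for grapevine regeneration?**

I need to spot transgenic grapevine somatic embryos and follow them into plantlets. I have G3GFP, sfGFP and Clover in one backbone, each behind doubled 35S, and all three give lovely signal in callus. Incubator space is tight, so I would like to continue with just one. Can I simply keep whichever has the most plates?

**Best answer:** Choosing at the callus stage is common, but it assumes brightness survives differentiation. In cotton, G3GFP pales in somatic embryos while sfGFP and Clover stay bright under that same promoter. G3GFP works in other crops, so grapevine needs its own check.

Take a few independent lines of each through regeneration. Image callus, stage-matched embryos and plantlets at fixed settings, subtracting empty-vector background. If one variant consistently loses brightness relative to the others, suspect that protein before the promoter. Keep one that remains bright.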